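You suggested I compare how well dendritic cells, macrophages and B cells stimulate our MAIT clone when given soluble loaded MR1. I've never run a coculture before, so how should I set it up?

I'd use an overnight IFN-γ ELISPOT with all three cell types from one donor, keeping cell numbers fixed and titrating the loaded MR1. Try a DC-only pilot first to find a countable range.

1. Six days ahead, isolate CD14 monocytes from a buffy coat and freeze the remaining cells. Culture at about a million per ml in RPMI with 10% FCS, using 50 ng/ml GM-CSF plus 20 ng/ml IL-4 for DCs, or 50 ng/ml M-CSF for macrophages. Feed on day three.
2. The day before, coat the plate and rest the clone without IL-2. Use it at least 10 to 14 days after restimulation to keep background low.
3. On the day, block the plate, thaw the frozen fraction and isolate B cells by negative selection. Collect the DCs and lift macrophages with cold PBS/EDTA and gentle scraping. Grow twice the macrophages you need, since recovery is often poor.
4. Plate 10,000 viable presenting cells per well in triplicate. Add MR1/5-OP-RU in tenfold steps from 0.02 pM to 20 nM for two hours, then 2,000 clone cells, finishing at 200 µl. DCs can saturate at low picomolar doses.
5. For each cell type, include no antigen, MR1/6-FP at matched doses, no clone, and free 5-OP-RU to check presenting ability. Also test the clone alone with PHA and with each MR1 dose, since soluble MR1 may stimulate it directly.
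6. Incubate undisturbed for about 18 hours at 37°C, because movement smears spots, then develop according to your kit.

With DCs, MR1/6-FP can give spots at the highest doses, for unknown reasons. Plot it as its own curve, use the no-antigen wells as background, and choose working doses where it stays at baseline.

Compare the doses needed for a half-maximal response, and repeat with three donors. Cells that respond poorly with loaded MR1 but present free ligand well may be limited by uptake or processing. If both are weak, try more presenting cells, particularly the much smaller B cells.

If the clone responds strongly to MR1 alone, pulse the presenting cells separately and wash three times before plating. Flow cytometry for CD69 and CD137, using about 50,000 of each cell per round-bottom well, is better if you want activation measured per cell.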